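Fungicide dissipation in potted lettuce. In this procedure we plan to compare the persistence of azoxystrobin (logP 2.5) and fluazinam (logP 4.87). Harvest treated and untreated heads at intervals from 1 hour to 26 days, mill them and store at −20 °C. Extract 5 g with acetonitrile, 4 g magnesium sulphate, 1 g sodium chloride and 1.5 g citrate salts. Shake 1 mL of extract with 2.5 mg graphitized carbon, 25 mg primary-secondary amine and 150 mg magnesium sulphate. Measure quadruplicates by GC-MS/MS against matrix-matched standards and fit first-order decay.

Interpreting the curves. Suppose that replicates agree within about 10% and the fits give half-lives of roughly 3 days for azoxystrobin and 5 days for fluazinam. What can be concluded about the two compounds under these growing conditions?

Fluazinam is more persistent than azoxystrobin in this lettuce, taking roughly 1.7 times as long to halve in concentration. The rate constants are about 0.14 and 0.23 per day, predicting that roughly 3% and 0.25% of the initial concentrations remain at day 26. That tenfold separation far exceeds the 10% replicate scatter. Matrix-matched standards compensate for effects on instrument response, and any constant fractional loss during clean-up lowers a curve without changing its half-life. Plant growth dilutes both compounds alike, so it preserves the ranking, and the values describe overall dissipation, including dilution. Fluazinam's higher logP is consistent with stronger retention in leaf wax, although two compounds cannot establish that mechanism.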